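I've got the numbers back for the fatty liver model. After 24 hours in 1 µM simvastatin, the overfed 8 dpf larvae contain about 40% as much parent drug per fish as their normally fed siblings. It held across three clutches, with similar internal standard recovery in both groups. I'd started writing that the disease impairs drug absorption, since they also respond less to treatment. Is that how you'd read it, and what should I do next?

I wouldn't write impaired absorption yet. The difference looks real, but parent drug at 24 hours reflects conversion and clearance as well as uptake. Simvastatin is also a lactone prodrug, so less parent could mean more has become the active acid.

My first suspect is less drug available in the water. Simvastatin is very lipophilic, and leftover food and faeces in overfed wells could soak it up, explaining the weaker response too. Next comes altered hydrolysis or CYP3A metabolism, and only then reduced uptake. The weaker response could also simply reflect a heavier lipid burden.

Repeat in clean glass after a matched overnight fast, with no food during dosing and equal numbers and volumes. Collect fish and water at about 0.5, 2, 6 and 24 hours, including fish-free vessels with and without food. Measure both lactone and acid, keeping extracts cold and near pH 4.5 to limit interconversion. Any leftover extracts are worth checking for the acid now.

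If the gap vanishes without food, it was probably availability. Similar early levels that later diverge suggest metabolism or clearance. Slower initial accumulation of both forms combined, at matched bath concentrations, would support reduced uptake, though that includes skin as well as gut. For now, write that overfed larvae contained about 60% less parent simvastatin at 24 hours.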